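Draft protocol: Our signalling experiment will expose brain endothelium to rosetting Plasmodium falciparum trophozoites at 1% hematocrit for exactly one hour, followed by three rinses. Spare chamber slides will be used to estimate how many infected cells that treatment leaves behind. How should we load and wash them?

Comments: These cells carry partners that may cover their binding surface, and covered sites read low, much as sugars may hide the protein ApoE from an antibody. Rosettes probably can conceal adhesive capacity, which is the reason for starting overnight with unpurified rings and washing by gravity. Laboratories report mixed results, so check that if you ever measure capacity.

Here, however, you want the carryover from one fixed treatment. Any cell that shielding keeps off the spare slide would also stay off the experimental one, so the ordinary short incubation gives the right number.

1. Add the same trophozoite suspension for one hour.
2. Rinse three times, exactly as in the experiment.
3. Fix, stain and count at least ten preselected fields.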